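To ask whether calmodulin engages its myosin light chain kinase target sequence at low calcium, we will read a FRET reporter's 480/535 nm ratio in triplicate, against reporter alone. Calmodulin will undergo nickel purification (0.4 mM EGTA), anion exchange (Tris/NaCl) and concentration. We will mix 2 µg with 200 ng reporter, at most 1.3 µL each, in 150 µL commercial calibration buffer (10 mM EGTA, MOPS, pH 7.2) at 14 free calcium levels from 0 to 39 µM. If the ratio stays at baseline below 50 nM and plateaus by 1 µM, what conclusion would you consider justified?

The interpretation depends on free calcium staying near its nominal values, so it is worth estimating what the protein additions bring with them. Together they contribute at most 2.6 µL, under 2% of the volume. Even if both stocks contained 0.4 mM EGTA, they would add only about 7 µM to a buffer containing 10 mM, and anion exchange should already have removed most of it from the calmodulin. The small amount of Tris should barely move the MOPS-buffered pH, and dilution leaves the ratio of calcium-bound to free EGTA essentially unchanged.

Calmodulin itself is at roughly 0.8 µM and can carry or take up only about 3 µM calcium, which is also negligible against the millimolar reservoir. The 39 µM point is the least well buffered and could shift somewhat, but it lies far along the plateau. None of this could appreciably move a transition between 50 nM and 1 µM.

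Calmodulin is in large excess over the reporter, giving binding a good opportunity to occur, and the reporter-alone comparison accounts for direct effects of calcium on the fluorescent proteins.

The justified conclusion is that calmodulin engages this target sequence in a calcium-dependent manner. At this calmodulin concentration, there is no engagement detectable by FRET below 50 nM free calcium, the half-maximal response lies between 50 nM and 1 µM, and the response is saturated by about 1 µM.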